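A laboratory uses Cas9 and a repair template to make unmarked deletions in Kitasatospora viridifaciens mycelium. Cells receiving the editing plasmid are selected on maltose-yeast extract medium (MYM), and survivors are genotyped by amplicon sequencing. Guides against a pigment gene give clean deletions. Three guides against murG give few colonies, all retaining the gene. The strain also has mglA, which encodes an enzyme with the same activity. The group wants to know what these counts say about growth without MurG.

A mutant colony requires delivery, editing, establishment just after gene loss, and continued growth. With each probability conditional on the preceding steps:

Expected mutants = cells plated × P(delivery) × P(editing) × P(establishment) × P(growth).

Zero colonies cannot identify which factor vanished. Established murG mutants grow normally on MYM, yet selection there can yield none. Cas9 changes the editing step, but the cell must still survive losing MurG. Establishment and growth therefore need separate media.

For establishment, use L-phase medium (LPMA), made from 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. Add 25 mM magnesium chloride and 5% horse serum after autoclaving. Keep cells on it at 30°C throughout editing, selection and restreaking, allowing one to two weeks for colonies. Because chromosomes are multiple, require sensitive PCR showing no intact murG.

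To measure growth, transfer confirmed mutants promptly to MYM and compare them with the parent after seven days.

Support is qualitative and comes from conventional gene replacement, so check by dividing one delivery between both media.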